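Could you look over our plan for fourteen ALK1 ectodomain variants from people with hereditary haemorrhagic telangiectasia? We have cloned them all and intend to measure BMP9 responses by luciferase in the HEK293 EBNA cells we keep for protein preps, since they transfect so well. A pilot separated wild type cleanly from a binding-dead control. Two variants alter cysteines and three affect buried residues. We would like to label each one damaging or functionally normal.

The most valuable change is the host. A production line can let a faulty receptor reach the surface and signal like wild type, possibly through more forgiving folding. Your pilot shows only that it detects lost binding.

Use endothelial cells for the main assay, reducing endogenous ALK1 if it swamps the signal, and confirm in an unrelated non-production line. If you screen in EBNA cells first, carry every apparent pass forward, starting with the cysteine and buried substitutions.

Give each host wild type, empty vector, benign variants, your binding-dead control and ideally a mild folding mutant, which must show its defect before you trust passes there. Keep DNA below saturation, match constructs and timing, and stain for surface receptor.

Express transfection-corrected luciferase as (variant − empty vector)/(wild type − empty vector), with cutoffs from that host's controls. "Normal" requires passing in both non-production hosts, and "damaging" requires failing in both. Label the remainder host-dependent or indeterminate.

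Masking is thinly documented and its frequency is unknown. A parallel EBNA plate will show whether it affects your panel.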